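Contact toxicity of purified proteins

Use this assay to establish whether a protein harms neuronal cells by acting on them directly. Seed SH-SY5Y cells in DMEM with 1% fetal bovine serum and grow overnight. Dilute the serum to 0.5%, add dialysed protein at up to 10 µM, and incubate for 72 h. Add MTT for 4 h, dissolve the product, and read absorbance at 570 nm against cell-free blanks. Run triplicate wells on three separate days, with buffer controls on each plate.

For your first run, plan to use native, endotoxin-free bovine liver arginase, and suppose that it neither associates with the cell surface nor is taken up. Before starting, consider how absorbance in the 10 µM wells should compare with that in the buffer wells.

Arginase is an active enzyme whose substrate is in the medium. An effect on the small serum supplement is a minor concern beside its action on DMEM itself, which supplies about 0.4 mM arginine that these cells need. At 10 µM subunits, the wells contain roughly 0.35 mg/mL enzyme. Even well below its alkaline pH optimum, that should convert nearly all the arginine to ornithine and urea within minutes to hours. The cells then spend almost three days starved, so they stop growing and some will probably die.

Expect absorbance in the 10 µM wells to be well below that in the buffer wells, despite the absence of binding or uptake. This drop does not demonstrate contact toxicity.

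To identify the indirect effect, incubate medium with arginase, remove the enzyme by ultrafiltration, and apply the filtrate to cells with and without restored arginine, alongside identically filtered control medium. Rescue by arginine confirms depletion. Adding arginine while the enzyme remains will fail, because it too will be consumed.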